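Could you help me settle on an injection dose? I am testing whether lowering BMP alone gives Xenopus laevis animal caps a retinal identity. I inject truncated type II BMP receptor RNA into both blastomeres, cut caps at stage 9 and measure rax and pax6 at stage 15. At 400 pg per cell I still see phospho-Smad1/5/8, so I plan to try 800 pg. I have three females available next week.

Go down in dose, and let phospho-Smad2 set your upper limit. This receptor can strongly inhibit Activin/Nodal well before BMP signaling disappears. Because dual inhibition promotes retina, chasing your residual band could improve the markers while undermining your claim.

1. Inject 0, 30, 60, 125, 250 and 500 pg per cell in each of three clutches.

2. Make the faint phospho-Smad2 band measurable by using phosphatase inhibitors and loading 20–75 µg of protein. If necessary, add about 50 pg of Smad2 RNA per cell to a parallel series, control included. Confirm that this alone causes neither elongation nor eye-field expression.

3. Use 100 µM SB431542 to show what Smad2 inhibition looks like. Avoid 200 µM, which also affects BMP signaling.

4. Blot stage 15 caps for both phospho-Smads, both total Smads and a loading control. Totals should stay constant. For each pathway, remaining activity = (treated phospho-Smad/loading) ÷ (matched control phospho-Smad/loading).

5. Confirm that epidermal keratin falls. If controls express brachyury, a decline suggests Smad2 inhibition, so missing mesoderm markers cannot prove specificity.

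6. Take the strongest BMP inhibition that leaves phospho-Smad2 within control variation, even if it is partial. This is the decisive step. A selective dose may not exist, and then you should change reagents or report dual inhibition.

7. Repeat both measurements with 10–20 µM dorsomorphin. It can reduce Smad2 activity at 30 µM and kills cells at 40 µM.

8. Finally, compare control, BMP inhibitor, SB431542 and the combination. If SB431542 adds nothing, check whether Smad2 was already suppressed.

These amounts rest on thin evidence, and other groups' results are mixed, so verify them in your clutches. Your transcripts may also behave differently from graft fate. Should you move beyond frog caps, test retinal induction with and without Activin/Nodal inhibition, since continuous dual blockade can repress eye-field genes in adherent human embryonic stem cells.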